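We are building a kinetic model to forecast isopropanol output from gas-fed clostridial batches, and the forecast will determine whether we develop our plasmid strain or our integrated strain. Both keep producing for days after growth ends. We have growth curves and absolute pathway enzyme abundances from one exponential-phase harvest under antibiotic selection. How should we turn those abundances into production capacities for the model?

Let X(t) be soluble protein per litre, E(t) the pathway's share of it, and k(t) the effective production rate per unit of enzyme. The product formed per litre is

P = ∫ k(t) E(t) X(t) dt.

X is greatest around the plateau, so in a batch that keeps producing, late values of E carry substantial weight. Define retention as R = E(late) / E(early). Over a reasonably steady late interval T,

P(late) ≈ k × R × E(early) × X × T.

Entering your exponential abundances silently sets R to one for both strains. Yet plasmid expression can sink under selection while integrated expression climbs. That assumption could erase the very difference your decision depends on.

Measure E again in triplicate as each strain reaches stationary phase, before density falls, with gas available and antibiotic and pH matched. Use that value for late capacity, and obtain R from early exponential samples of the same cultures if affordable.

Because k can also vary, and the evidence tying abundance to titer is thin, let measured final titers overrule the forecast.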